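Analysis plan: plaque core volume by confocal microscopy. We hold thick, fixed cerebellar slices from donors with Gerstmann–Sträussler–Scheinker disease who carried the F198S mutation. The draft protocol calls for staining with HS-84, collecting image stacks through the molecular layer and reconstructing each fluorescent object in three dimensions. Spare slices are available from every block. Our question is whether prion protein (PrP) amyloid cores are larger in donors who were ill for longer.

Core volumes will come from thioflavin S stacks. In F198S cerebellum, HS-84 can leave true cores dark while labelling a surrounding shell, probably amyloid-β (Aβ), so even perfect optical sectioning could reconstruct the wrong deposit. Because thioflavin S also binds Aβ, we will compare its masks with mid-region PrP and Aβ immunostains on adjacent slices, retain PrP-positive cores and remove the shells. Evidence for this dye failure is limited, so we will pilot HS-84 alongside known positive tissue, admitting its measurements only if it reproduces the confirmed cores.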